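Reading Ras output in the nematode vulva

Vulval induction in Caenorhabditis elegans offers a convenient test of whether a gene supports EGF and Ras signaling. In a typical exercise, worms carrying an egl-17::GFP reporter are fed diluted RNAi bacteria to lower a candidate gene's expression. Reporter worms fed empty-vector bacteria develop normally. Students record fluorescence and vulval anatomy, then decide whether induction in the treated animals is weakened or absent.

That decision also requires worms lacking GFP. A transgene that healthy animals tolerate can deepen a partial knockdown, making weak induction look absent. How commonly this happens is unknown, so test it directly. Feed both bacterial preparations to matched strains with and without the reporter at one temperature, and count induced cells using Nomarski optics. If the RNAi effect differs, treat the reporter background as a modifier. Define the defect and assay endogenous pathway targets in nontransgenic worms. Rely on GFP only when severity matches and could still increase.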